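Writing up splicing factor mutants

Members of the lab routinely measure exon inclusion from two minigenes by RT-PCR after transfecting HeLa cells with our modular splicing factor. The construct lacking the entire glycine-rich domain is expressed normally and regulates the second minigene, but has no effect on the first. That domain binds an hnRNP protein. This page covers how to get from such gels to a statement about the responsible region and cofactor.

1. Withhold both names initially. Losing a whole domain can cripple the intact segment next door, even in a well-expressed factor that still splices another target.

2. Find the least protein that suffices by cutting back both ends of one isoform. If a tagged fragment promotes inclusion without the glycine-rich domain, inclusion does not require it.

3. Find what is necessary by making abutting deletions of around 20 residues across the domain and its two flanks. A requirement confined to one flank, backed by an active fragment containing it, relocates the activity.

4. Convert inclusion values to (mutant − empty vector)/(wild type − empty vector), using parallel transfections, because the cells include some exon unaided.

5. Follow each damaging deletion with scrambled or unrelated replacements that restore the length, particularly between domains. Rescue points to spacing, and failure points to sequence. Run both minigenes, since the answer for one need not hold for the other.

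6. Pursue the hnRNP protein only if its binding site matches a necessary segment within the sufficient fragment. Test several small binding mutations, because inclusion that outlasts binding argues against its involvement.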